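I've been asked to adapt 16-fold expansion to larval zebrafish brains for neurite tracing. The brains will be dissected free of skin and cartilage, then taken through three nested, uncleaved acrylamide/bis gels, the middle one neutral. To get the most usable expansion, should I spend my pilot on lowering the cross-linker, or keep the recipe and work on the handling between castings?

Tough tissue resisting expansion would be the usual fear, but dissection removes the skin and cartilage.

What catches my attention is making a network inside one that may still be reactive. Unfinished links in the old material can be taken into the new, creating cross-links I never intended. Half-reacted bis leaves vinyl groups whatever the animal, so I suspect that my gels will bond and probably swell less freely. Cutting bis might leave me with fragile samples while some bonding persists.

I'll take the second route and spend those vinyl groups first. After both the first and the neutral gel, I'll agitate samples gently in 0.2% APS and 0.2% TEMED in water, with no monomer, for 2.5 hours at 37 °C. Two 30-minute water washes, at 37 °C and then room temperature, will clear the initiator. These conditions come from mouse brain, so I'll check label survival and compare expansion and neurite continuity with unquenched siblings before touching the recipe.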